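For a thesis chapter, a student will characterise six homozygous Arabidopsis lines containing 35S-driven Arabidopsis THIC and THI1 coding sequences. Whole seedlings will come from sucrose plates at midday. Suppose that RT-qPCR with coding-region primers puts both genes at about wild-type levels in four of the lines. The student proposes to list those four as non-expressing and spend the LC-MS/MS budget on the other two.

**1. Would those readings justify the label?**

No. Seedlings with both transgenes can show normal transcript totals while accumulating more than ten times the usual free thiamin. Coding-region primers pool native and introduced transcripts, and reduced native expression probably offsets what the transgenes supply.

**2. What would establish whether the four lines express their transgenes?**

The student should run a transgene-specific RT-qPCR assay for each gene beside the existing one, checking that wild type is negative. A clear signal shows expression even where the total has not moved. Native transcript can be followed separately through an untranslated region that the construct lacks and all splice variants share.

**3. How should the LC-MS/MS budget be spent?**

It should cover thiamin, thiamin monophosphate and thiamin pyrophosphate individually, since an active transgene need not deliver more vitamin. Thiamin can even climb while the pyrophosphate falls, leaving total B1 unchanged. The student should therefore analyse every expressing line, including any of the four, and present free thiamin and total B1 as separate results.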